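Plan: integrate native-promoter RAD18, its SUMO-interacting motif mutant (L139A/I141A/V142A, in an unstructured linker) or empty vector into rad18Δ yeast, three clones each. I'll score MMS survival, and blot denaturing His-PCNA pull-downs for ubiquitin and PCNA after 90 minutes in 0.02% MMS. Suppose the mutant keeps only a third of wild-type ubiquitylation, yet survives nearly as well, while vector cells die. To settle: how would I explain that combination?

Let's follow the ubiquitin from Rad18 to the blot. We first need Rad18 protein, and three substitutions could leave us with less of it. To explain the whole defect, abundance would probably have to fall severalfold. That is unlikely for changes in an unstructured linker, where there is no folded core to disrupt, although a Rad18 blot would check it cheaply. Even lower abundance would only change why ubiquitylation fell, leaving us the same question about survival.

Next, ubiquitin lands on PCNA at K164, where it can stay single, grow into a chain or be removed. Could we be losing it during the preparation, so that the mutant really has a normal amount? We would need to lose two thirds selectively from that strain. Denaturing lysis stops the deubiquitylases, the His tag captures modified and unmodified PCNA, and the PCNA blot corrects for recovery. Ubiquitin antibodies can favour chains, so we should compare matching bands, but there is little reason to doubt a substantial reduction.

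Finally, we have a steady-state level at 90 minutes, whereas a colony records whether a cell eventually finished replicating. Those need not be proportional. Each gap only needs enough modified PCNA, for long enough, to engage translesion synthesis or template switching, and the checkpoint buys time if that happens slowly. Our dying vector cells show that Rad18 is still needed and that the MMS challenge is effective.

So we would explain the combination as spare capacity: wild-type cells ubiquitylate more PCNA than survival requires, and a third is enough at these doses. The motif makes ubiquitylation more efficient, plausibly by engaging SUMO-modified PCNA, but is not essential for damage tolerance. We would expect any survival gap to widen at higher MMS doses or when Rad18 expression is lowered, which is how we could test that explanation.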